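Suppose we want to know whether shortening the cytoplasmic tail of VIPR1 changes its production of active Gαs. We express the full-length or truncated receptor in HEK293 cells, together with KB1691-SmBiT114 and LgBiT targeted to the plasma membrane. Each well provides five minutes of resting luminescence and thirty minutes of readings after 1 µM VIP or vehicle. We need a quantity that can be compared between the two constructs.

Begin with what produces the light. Luminescence L scales with cell number and reporter expression, which we account for by dividing by the mean baseline L₀. Substrate decay and liquid addition also affect vehicle wells, so we define:

R = mean(L/L₀, VIP) − mean(L/L₀, vehicle).

Everything VIP triggers is still in R. VIPR1 activates both Gs and Gq/11, and KB1691 recruitment responds to both. If their contributions add, R(t) = S(t) + Q(t). A difference between constructs could thus lie in either term, particularly early on, when Q is largest.

Two unknowns require a second measurement. For each construct, expose half the cells to the Gq/11 blocker YM-254890 at 1 µM, starting 30 minutes before recording, at 37°C, and continuing to the last reading. Give the rest matched 0.1% DMSO. Using each half's own vehicle wells, we obtain:

S ≈ R(blocker) and Q ≈ R(DMSO) − R(blocker).

Compare S between constructs. The equalities are approximate because the pathways may interact. To test the assignment, use Gαs/Gαolf double-knockout cells, where R(blocker) should be zero.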